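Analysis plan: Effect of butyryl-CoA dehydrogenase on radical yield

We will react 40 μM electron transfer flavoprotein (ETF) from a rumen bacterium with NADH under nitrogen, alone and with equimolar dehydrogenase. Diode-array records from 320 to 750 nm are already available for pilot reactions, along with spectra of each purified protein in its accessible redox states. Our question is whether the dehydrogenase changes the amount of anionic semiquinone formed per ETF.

The primary outcome will be radicals per ETF, counted by calibrated electron paramagnetic resonance (EPR) with and without dehydrogenase. Spectral fitting can account for NADH consumption and hydroquinone formation, but our references assume that binding leaves the semiquinone spectrum unchanged. A partner can dim that spectrum while raising the yield, so the fit could give the wrong sign for its effect.

1. We will make semiquinone by anaerobic dithionite titration, stopping at maximal 377 nm absorbance.

2. We will combine it with dehydrogenase at working concentrations, without extra reductant, and subtract the dilution-corrected sum of the individual spectra. Stopped flow will time any change. A rapid loss will be attributed to binding only if the dehydrogenase stays oxidized and EPR shows that the radical persists.

3. We will express the bias as ΔA/(Δε × path length). For a semiquinone-minus-oxidized Δε of 6 mM⁻¹ cm⁻¹ and a 1 cm path, a loss of 0.03 would conceal 5 μM.

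4. We will plot EPR double integrals against concentration for frozen 5–80 μM semiquinone standards, using identical, nonsaturating settings throughout. Incomplete conversion will require an independent spin standard.

5. We will quantify matched frozen endpoints from both conditions and correct for resting-protein signals. Features much narrower than the expected 13–15 G will be excluded.

6. We will compare the counts with 2 × fractional decay of the 650 nm charge-transfer band × ETF concentration. This assumes that every ETF first forms the hydroquinone–NAD⁺ complex and that each decay gives two semiquinones. Electrons passed to the dehydrogenase would alter the balance.

The precedent is a single protein pair, so we will assume neither the size nor the direction of either effect. Endpoints will not be used to infer rates. Ordinary fitting will be retained if mixed and summed spectra agree for all relevant redox states.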